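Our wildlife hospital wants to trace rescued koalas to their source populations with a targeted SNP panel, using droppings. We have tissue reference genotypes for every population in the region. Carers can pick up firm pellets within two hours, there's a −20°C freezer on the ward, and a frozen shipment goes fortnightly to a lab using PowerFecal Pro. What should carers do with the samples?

Best answer: Gaps in the reference set are the standard worry with assignment, but yours covers the region.

Think about the sample's layout, with a trace of what you need spread over a mass of what you don't. In that arrangement, the way you lift the trace probably decides how much you get and how clean it is, with slicing likely to do worse than rinsing on both counts.

Here it's koala cells over leaf waste. Nobody has confirmed that mechanism, but shipping frozen pellets for the lab to shave leaves only about a third of loci called. Animals from similar neighbouring populations might then be impossible to place.

Have carers wash each pellet on the spot, and expect more than four fifths called. Give them wide tubes with 800 µL of CD1 lysis buffer. They add one pellet, cap the tube, shake to wet every side, and remove the pellet in one piece. Just leaving it in buffer does little, so settle a shaking time and force in a quick trial. Freeze the wash immediately, ship it frozen, and ask the lab to extract directly from the liquid within a month of collection.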